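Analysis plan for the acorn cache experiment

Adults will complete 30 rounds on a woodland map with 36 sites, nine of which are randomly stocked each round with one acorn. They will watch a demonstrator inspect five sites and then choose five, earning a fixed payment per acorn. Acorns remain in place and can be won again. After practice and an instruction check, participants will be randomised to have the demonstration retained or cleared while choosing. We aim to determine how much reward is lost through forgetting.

Individual strategies will be classified before any group difference is interpreted. Clearing the map may induce a minority to duplicate the demonstration, failures and all, despite passing the instruction check. Means would make these participants appear forgetful even though they recall every site.

Both arms will receive five demonstrations at each success count, h, from zero to five. Low counts provide the clearest test of duplication. For every round we will record M, the revealed acorns not chosen, and F, the revealed empty sites chosen again, and we will plot participants' rates to look for clusters.

The central analysis will define a copier as someone who selects all five demonstrated sites on at least half of the 25 rounds with h below five. An avoider selects none of them on at least half of the 25 rounds with h above zero. We will compare prevalence between arms, inspect the distributions, and repeat the classification at 40% and 60%. Existing evidence is too narrow to supply an expected prevalence.

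Two checks will follow. Exact matches will be compared with 1/C(36−h, 5−h), where C counts combinations, which is the rate expected from remembering only the acorns and guessing the remainder. At h = 3, it equals 1/528. Errors will also be plotted against h. Copying predicts a peak at zero and none at five, while forgetting acorns predicts omissions even at five.

Expected loss per round will be (1−p)M + pF, with p = (9−h)/31 for an uninspected site. We will report the difference between arms for the full sample and again without copiers, showing copiers' losses alongside. A difference that largely disappears will be described as concentrated in that subgroup. It will not be treated as a causal decomposition, because allocation affects who copies.

Finally, we will probe recall of sites and outcomes separately and ask participants about their goals. These measures will help distinguish outcome forgetting, effort saving and treating the game as a recall test.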